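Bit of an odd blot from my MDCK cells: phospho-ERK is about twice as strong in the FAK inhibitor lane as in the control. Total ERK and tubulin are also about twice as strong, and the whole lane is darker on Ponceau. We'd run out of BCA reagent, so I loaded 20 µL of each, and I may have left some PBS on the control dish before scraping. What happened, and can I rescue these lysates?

You almost certainly loaded about twice as much protein in the inhibitor lane, and the lysates should be fine. Everything rose together, so phospho-ERK over total ERK is essentially unchanged. Leftover PBS is the likeliest cause, since 100 µL left behind would halve the concentration of a 100 µL lysate. Compare the tubes: extra volume in the control points to PBS, while equal volumes suggest fewer cells or incomplete scraping.

To rescue them, quantify each whole Ponceau lane in Fiji and rerun with adjusted volumes. That will be roughly 20 µL of control against 10 µL of inhibitor sample, topped up with 1× sample buffer. Add 7.5 and 15 µL inhibitor lanes so that one matches closely.

You could also borrow a protein assay, but ordinary Bradford tolerates RIPA detergents poorly, and standard BCA won't work once DTT or mercaptoethanol is added. A quick Coomassie gel avoids both problems.

Unchanged phospho-ERK doesn't mean the inhibitor failed, because ERK has many other inputs. Probe the top of the new membrane for FAK pY397 and total FAK to check that directly. If the control's phospho-signal is weak, make fresh lysates, as the PBS also diluted your phosphatase inhibitors.

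Next time, tilt the dishes on ice for 30 seconds after washing and aspirate again before adding lysis buffer.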